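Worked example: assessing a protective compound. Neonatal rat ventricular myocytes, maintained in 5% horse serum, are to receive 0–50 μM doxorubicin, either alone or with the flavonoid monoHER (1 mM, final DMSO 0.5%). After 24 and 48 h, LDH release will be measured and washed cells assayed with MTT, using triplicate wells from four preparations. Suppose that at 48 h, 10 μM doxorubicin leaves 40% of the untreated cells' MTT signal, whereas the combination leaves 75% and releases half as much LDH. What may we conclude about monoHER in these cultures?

Doxorubicin alone removes 60 percentage points of MTT signal, whereas the combination removes 25. MonoHER treatment therefore prevents 35/60, or about 58%, of the loss. Halving LDH release points to protection of similar size, although the figures need not match, since one assay reflects metabolic capacity and the other membrane damage.

One possible concern is that DMSO accompanies the monoHER. At 0.5%, it is generally tolerated by cultured myocytes, and any mild toxicity would work against the observed benefit. DMSO can also scavenge hydroxyl radicals, but to explain the result it would have to nearly double the remaining MTT signal while halving enzyme leakage. An effect that large is unlikely at this concentration. Matching DMSO in the comparison wells would measure any small contribution.

A second concern is that flavonoids can reduce MTT directly, which could matter with 1 mM compound in the medium. Here, however, the cells are washed first, removing most of it. The residue would have to generate 35% of the untreated cells' signal, and even that would not explain the fall in LDH, which is measured separately. Agreement between a rising cellular signal and a falling leakage signal makes assay interference an unlikely explanation.

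The reasonable conclusion is that 1 mM monoHER substantially but incompletely protects these neonatal rat myocytes against 10 μM doxorubicin at 48 hours, preventing roughly half to three-fifths of the measured injury. The remaining doses will show how far the concentration-response curve shifts. The result does not by itself identify the mechanism or establish protection beyond 48 hours or in the intact heart.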